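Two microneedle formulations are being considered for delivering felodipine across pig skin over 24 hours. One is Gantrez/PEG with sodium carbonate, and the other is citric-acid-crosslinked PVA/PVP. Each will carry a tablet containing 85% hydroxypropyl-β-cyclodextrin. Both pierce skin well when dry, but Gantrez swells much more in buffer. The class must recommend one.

Choosing Gantrez for its swelling could mean leaving needle fragments in skin.

**What do these measurements miss?** Neither exposes the gel to dissolving cyclodextrin, which can cause Gantrez tips to detach. PVA/PVP appears to tolerate it, although evidence is slim.

**Which experiment settles the choice?** Keep both gels in skin for 24 hours under the real tablets and under glucose versions. Before wiping, use magnification to match shortened needles to embedded fragments.

**How is the winner picked?** Require intact removal, then rank delivery. Breakage confined to cyclodextrin tablets calls for another hydrogel.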